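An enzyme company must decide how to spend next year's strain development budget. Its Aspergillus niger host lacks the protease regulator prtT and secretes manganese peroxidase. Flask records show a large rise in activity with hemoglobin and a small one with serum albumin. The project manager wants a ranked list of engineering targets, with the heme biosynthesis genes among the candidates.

Every activity measured with hemoglobin reflects two additions, heme and protein. Call unsupplemented activity U, the protein contribution P, and the further contribution of heme H. Hemoglobin then gives B = U + P + H, while a heme-free protein gives S = U + Q, where Q is its own effect.

Subtracting gives B − S = H + (P − Q), which isolates heme only if the proteins work equally well. Albumin reproduces little of the gain, so its shortfall gets counted as heme. Soy or milk can reproduce all of it, even without prtT, while hemin may do nothing. The useful quantity is therefore

F = (S − U)/(B − U) = Q/(P + H).

If F is near or above one, the gain is available without added heme. Obtain it as follows.

1. Autoclave 50 g/L soy protein and skim milk stocks for 15 minutes. Filter the hemoglobin, since autoclaving weakens this benchmark.
2. Start with 5 g/L soy and 7.5 g/L milk, adding neighbouring doses and matched hemoglobin. Include unsupplemented cultures and fresh hemin, alone and with protein.
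3. Put 5 g/L casamino acids in every flask to help separate out amino acid nutrition. Grow near 25 °C, initial pH 4.5 and 200 rpm.
4. Sample daily for four days, because U can fall while S rises. Calculate F from blank-corrected activities at matched times and doses.

Rank heme genes highly only if hemin helps. If protein works, target proteolysis and secretion, for example through vsm1 disruption, and keep supplementing where purification and medium requirements allow. Protein may divert residual proteases, but this is unproven, so follow enzyme survival in cell-free spent medium with and without protein or inhibitors. Findings vary between laboratories, so measure F in your own strain before committing the budget.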